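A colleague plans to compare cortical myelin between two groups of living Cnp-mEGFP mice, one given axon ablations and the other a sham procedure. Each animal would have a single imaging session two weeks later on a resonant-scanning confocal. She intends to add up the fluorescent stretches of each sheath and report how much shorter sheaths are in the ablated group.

This plan could exaggerate the difference. Cortical sheaths without axons can look like separate pieces, and limited evidence suggests confocal can miss faint membrane joining them. Those misses would fall mainly on the ablated group.

She should first revisit a few fragmented sheaths with more averaging or power. Any thin strand above background that follows the sheath in single slices counts as remaining length. If strands appear, she should image both groups with those settings. Otherwise, she should examine the same sheaths by two-photon, adopting it only if it recovers meaningful length.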